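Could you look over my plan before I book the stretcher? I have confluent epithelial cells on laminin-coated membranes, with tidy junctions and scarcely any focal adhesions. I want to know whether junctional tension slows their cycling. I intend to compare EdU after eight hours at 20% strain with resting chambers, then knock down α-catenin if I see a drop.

Block focal adhesion kinase (FAK) from your first run. Even with scarce adhesions, stretch can activate it, boosting proliferation and concealing your drop.

Give stretched and resting chambers PF-573228, starting at 10 µM, two hours beforehand and throughout, alongside vehicle pairs. Confirm that it prevents any stretch-induced FAK Tyr925 phosphorylation. Run control and α-catenin knockdowns under that same inhibition. A stretched-to-resting EdU ratio that falls below one with the drug and recovers with α-catenin knockdown supports junctional inhibition.

Experience across labs is mixed, so verify the direction in your line.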